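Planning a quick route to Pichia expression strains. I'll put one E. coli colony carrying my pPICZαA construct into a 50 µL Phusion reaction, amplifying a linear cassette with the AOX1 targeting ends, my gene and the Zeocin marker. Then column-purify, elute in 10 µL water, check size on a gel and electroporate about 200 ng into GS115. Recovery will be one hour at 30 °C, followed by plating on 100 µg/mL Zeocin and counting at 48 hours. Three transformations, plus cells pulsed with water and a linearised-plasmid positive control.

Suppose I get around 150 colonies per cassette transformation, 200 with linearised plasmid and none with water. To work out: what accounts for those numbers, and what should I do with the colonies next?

The colonies should be mostly integrants of the PCR cassette, which has transformed nearly as well as linearised plasmid. I'll restreak about a dozen on Zeocin, confirm insertion at AOX1 by junction PCR, screen small methanol-induced cultures for expression, and sequence the gene in the best producers to exclude PCR errors.

The empty water plates show that selection works, and linear AOX1 ends promote recombination, which explains the yield. Some plasmid from the E. coli colony could survive column purification, but it is a minor share of the DNA, cannot replicate in Pichia and integrates poorly when circular. It could not plausibly account for 150 colonies per transformation.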